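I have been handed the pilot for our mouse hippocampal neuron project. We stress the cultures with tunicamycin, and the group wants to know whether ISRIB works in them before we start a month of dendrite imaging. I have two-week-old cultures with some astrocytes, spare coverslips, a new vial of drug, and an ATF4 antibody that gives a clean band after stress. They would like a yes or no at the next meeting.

Most people would blot for ATF4 and say yes if the band faded. That could make me reject a working drug. In rat cortical neurons under 100 nM thapsigargin, 500 nM ISRIB can partly restore translation while ATF4 stays nearly intact, although it suppresses ATF4 in non-neuronal cells. The evidence is thin, labs disagree, and my cells and stressor differ, so I need to measure both outputs myself.

After titrating tunicamycin, I will set up vehicle, stressor alone, stressor with 500 nM ISRIB, and stressor with 2 µM GSK2606414. That PERK inhibitor tells me whether ATF4 can be suppressed here at all. To test the vial, I will treat HEK293 cells in parallel with thapsigargin, with and without ISRIB, and look for loss of ATF4.

The measurement my answer depends on most is translation in individual neurons. Five hours into treatment, I will give 50 µM homopropargylglycine in methionine-free medium for 30 minutes, then detect it by click chemistry. A cycloheximide coverslip will show the signal with synthesis blocked.

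My astrocytes could make a band fade without any change in neurons. I will therefore co-stain ATF4 and MAP2 at about 6 and 24 hours, scoring background-subtracted nuclear ATF4 separately in MAP2-positive and MAP2-negative cells. Blots for CHOP and heme oxygenase 1 will show whether the downstream response persists too.

For each readout, the fraction reversed is (stressor − stressor with drug)/(stressor − vehicle). If translation recovers partway while ATF4 hardly moves, I will report that ISRIB is active but selective. If both reverse, the answer is also yes. If neither does and the vial passes, I will try milder stress before saying no.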